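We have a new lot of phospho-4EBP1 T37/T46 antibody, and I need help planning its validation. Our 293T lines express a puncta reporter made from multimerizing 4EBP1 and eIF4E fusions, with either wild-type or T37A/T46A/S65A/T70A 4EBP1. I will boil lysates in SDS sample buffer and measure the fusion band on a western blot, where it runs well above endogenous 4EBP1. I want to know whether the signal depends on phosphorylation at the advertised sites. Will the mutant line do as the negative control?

Use the 4A line as your negative control, exactly as you propose. It lacks both threonines that the antibody is supposed to recognize in their phosphorylated form.

Concern about 4A arises when it serves as an always-on standard or counter-screen for live-cell puncta. In that role it can still respond to mTORC1 inhibition, probably through phosphorylation elsewhere in the protein, and a version with no serines or threonines is the better standard. That behavior has not been uniform across laboratories, so compare vehicle and Torin1 images before using your line that way. Your present measurement is antibody binding to a denatured band. Clustering does not contribute to it, and regulation at other sites cannot put phosphate on alanines 37 and 46.

1. Grow both lines in complete medium with similar reporter expression, so that wild type provides a strong positive signal.
2. Treat a parallel wild-type culture with Torin1 under conditions known to work in your 293T cells. This should lower phosphorylation while preserving the threonines.
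3. Lyse with protease and phosphatase inhibitors, denature, and load equal amounts of protein. Include parental cells to identify unrelated bands near the fusion.
4. Probe duplicate blots with the new lot and with an antibody against the tag. The tag confirms that a blank mutant lane actually contains the fusion.
5. Keep exposures within the linear range, subtract background, and divide the phospho signal by the tag signal. Run the old lot alongside if you have any left.
6. Treat a duplicate membrane with lambda phosphatase before probing, to confirm that recognition requires phosphate.

Accept the lot if the fusion band is strong in fed wild-type cells, weaker after Torin1, and near background with 4A or phosphatase treatment. A persistent band specific to the 4A fusion indicates recognition of something other than the intended phosphosites. Endogenous 4EBP1 should still appear lower in the mutant lane.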